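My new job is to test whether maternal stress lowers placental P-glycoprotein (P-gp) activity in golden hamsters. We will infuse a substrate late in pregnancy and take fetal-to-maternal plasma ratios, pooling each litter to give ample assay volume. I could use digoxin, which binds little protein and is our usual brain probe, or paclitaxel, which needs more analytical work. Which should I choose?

Getting enough blood from such small fetuses would be most people's worry, but pooling takes care of it. What gives me pause is that I would be inferring one step from the total passage across several cell layers. Where there is a shortcut past that step, molecules that fit it will arrive in similar amounts whether the step works or not.

In mice, P-gp is sandwiched between two syncytial layers, and narrow, poorly permeable digoxin probably cuts through the gap junctions joining them. Hamsters also have two syncytial layers. That doesn't prove that they share the bypass, but success in brain can't exclude it, and it would push me towards wrongly reporting that stress does nothing.

I will take paclitaxel, since a bulky, lipophilic molecule is more likely to go through the membrane containing the pump. First I will try both drugs with and without a P-gp inhibitor. If my suspicion holds, paclitaxel's ratio should rise much more. The infusion rate and time to plateau need establishing in hamsters. I will also run equilibrium dialysis on maternal and fetal plasma from stressed and control animals, and convert every ratio to unbound concentrations.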